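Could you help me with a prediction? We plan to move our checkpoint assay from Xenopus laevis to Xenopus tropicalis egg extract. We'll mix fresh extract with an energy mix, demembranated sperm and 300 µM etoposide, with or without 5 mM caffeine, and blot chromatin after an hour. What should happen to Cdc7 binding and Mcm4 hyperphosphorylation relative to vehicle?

Your drug will be acting while the nuclei are still being built. Whenever a treatment reaches two processes that feed one measurement, the intended one tends to get credit for both. Plant physiologists meet this with streptomycin, which they use to block photosystem repair. It also slows the removal of a protective pigment, apparently indirectly, so a leaf's recovery changes in two ways.

For you, the second process is nuclear assembly. In laevis extract, etoposide given with sperm can trap topoisomerase II on decondensing chromatin, leaving small nuclei with less Cdc7, which caffeine doesn't restore. Mcm4 phosphorylation then falls, and caffeine does reverse that. The fall probably needs both scarce Cdc7 and checkpoint-driven dephosphorylation, since the kinase ordinarily outpaces the phosphatase. I suspect you'll see the same pattern, which would exaggerate the checkpoint's power.

Results vary between labs even in laevis, so test this in your species. Compare additions at 0, 15 and 30 minutes, each with and without caffeine, harvesting at matched times after sperm addition. Measure nuclear size and blot for topoisomerase II too. If my suspicion holds, late addition should give larger nuclei, more Cdc7 and a nearly normal Mcm4 shift. For the real assay, confirm nuclear formation by microscopy, add etoposide then, at roughly 30 minutes, and verify that it still activates the checkpoint.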